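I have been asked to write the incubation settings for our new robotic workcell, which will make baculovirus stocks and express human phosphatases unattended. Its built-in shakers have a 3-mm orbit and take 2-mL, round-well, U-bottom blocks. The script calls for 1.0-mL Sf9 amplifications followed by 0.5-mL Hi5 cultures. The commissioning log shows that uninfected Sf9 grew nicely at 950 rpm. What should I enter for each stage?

Most people would copy 950 rpm into every field. But that log describes only healthy Sf9. Once infected, they swell and sink faster, and Hi5 also tend to settle at that speed. I will enter 1,200 rpm throughout, including amplification, with no gentler step after virus addition. Since that figure comes from just one laboratory, I will pause the robot on Hi5 and swollen Sf9, look immediately for pellets, and count the upper liquid before and after mixing. If mixing raises the count, the cells are still settling.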